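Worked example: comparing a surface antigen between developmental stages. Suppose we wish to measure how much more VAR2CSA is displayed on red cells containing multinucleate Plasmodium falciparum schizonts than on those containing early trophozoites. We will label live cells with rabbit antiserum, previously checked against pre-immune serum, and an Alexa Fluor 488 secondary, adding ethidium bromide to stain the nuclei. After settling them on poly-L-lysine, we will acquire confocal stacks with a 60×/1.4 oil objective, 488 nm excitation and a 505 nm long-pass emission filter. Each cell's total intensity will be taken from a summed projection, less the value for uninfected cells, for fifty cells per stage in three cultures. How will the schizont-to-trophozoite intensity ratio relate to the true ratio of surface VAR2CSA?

The measured ratio will overestimate the true one, probably substantially. Ethidium bound to nucleic acid is excited at 488 nm and emits near 600 nm, so the 505 nm long-pass filter collects it together with Alexa Fluor 488. Schizonts have roughly ten to twenty nuclei and abundant RNA, against one nucleus in early trophozoites, whereas surface VAR2CSA rises comparatively modestly. Summing the stack counts all this internal fluorescence as antigen, and subtracting uninfected cells cannot remove it because they have no nuclei.

Collect the antibody signal through a roughly 505–530 nm band-pass filter, record ethidium separately, and confirm with ethidium-only schizonts that the green channel is clean.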